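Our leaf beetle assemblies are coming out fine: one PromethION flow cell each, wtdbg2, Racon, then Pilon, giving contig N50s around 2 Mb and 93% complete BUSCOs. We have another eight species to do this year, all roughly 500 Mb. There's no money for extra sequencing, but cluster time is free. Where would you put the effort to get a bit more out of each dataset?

I'd put it into re-basecalling and going beyond a single run of wtdbg2, which is fast but tends to give a rougher consensus and collapse repeats. Test on one finished species before committing the other eight.

- Re-basecall the raw signal with the newest super-accuracy model for your chemistry, if you have GPUs. Better reads help every later step.
- Assemble with Flye using --nano-hq, and compare NextDenovo, which often gives longer contigs. For R10.4.1 reads, also try hifiasm with --ont, which handles heterozygosity well and may beat both.
- For noisy reads, run wtdbg2 with both ordinary (-p 0 -k 17) and homopolymer-compressed (-p 19 -k 0) k-mers, which can recover different genes and joins. If BUSCO gene IDs or contig breaks differ, try quickmerge before polishing, with the more complete run as query. Keep the merge only if it beats both, equally polished, without extra duplication.
- If coverage is generous, try the best 50 to 60x selected with Filtlong, favouring length.
- Polish Flye output once with Medaka, skipping Racon. Keep a short-read polishing round only if it improves Merqury QV, particularly with hifiasm, which may need none.
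- Run purge_dups if size or BUSCO duplication is inflated, since the other assemblers can retain more haplotigs than wtdbg2. Check its cutoffs against the depth histogram, because a male's X also sits at half depth.
- Screen with BlobToolKit for host plant and symbiont contigs.

Choose the winner on QV, k-mer completeness and BUSCO ahead of N50, keeping the BUSCO version and lineage fixed. If it clearly beats your current pipeline, rerun the earlier species too, so that differences in method don't masquerade as gene family changes.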